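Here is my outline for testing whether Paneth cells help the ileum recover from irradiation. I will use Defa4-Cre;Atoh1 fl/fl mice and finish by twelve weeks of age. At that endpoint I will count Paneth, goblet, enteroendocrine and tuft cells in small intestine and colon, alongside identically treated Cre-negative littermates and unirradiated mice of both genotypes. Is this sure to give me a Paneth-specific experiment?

The design is right, but only the counts can tell you whether the ablation was selective. With age, these mice lose every secretory lineage in the small intestine, although the colon keeps its own. Five months is a planning figure for broad loss and does not mark its onset, so twelve weeks carries no guarantee. Go ahead, and read the histology before the recovery data. Make the Paneth claim if the other three lineages match controls. If they are depleted, report how small intestinal secretory cell loss affects recovery.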